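When does a sensible filter remove the thing being sought? Vaccine developers may require an antigen fused to a self-assembling peptide to form measurable particles. Yet an apparently unassembled fusion can greatly improve antibody responses, possibly by assembling weakly in tissue.

Maize geneticists may require a fertility-restoring mutation in every fertile descendant. Some plants owe their fertility to new mutations elsewhere, so the correct gene gets eliminated. Each filter mistakes a common property of positives for a necessary one.

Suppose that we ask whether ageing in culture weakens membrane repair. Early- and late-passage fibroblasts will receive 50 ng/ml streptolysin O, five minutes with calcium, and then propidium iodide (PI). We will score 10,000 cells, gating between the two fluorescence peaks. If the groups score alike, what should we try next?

Strong fluorescence is this assay's equivalent of visible particles or perfect inheritance. An old cell that nearly reseals may admit too little PI to qualify, so equal scores could conceal a real decline. Laboratories report mixed results on this, so first overlay the histograms, looking for intermediate cells or a dim peak displaced rightward.

Then move the gate to the upper edge of the no-toxin peak, checking each passage's baseline. Reanalysis alone may not suffice, because slow cells may have finished by five minutes. Repeat across 50–300 ng/ml with one to two minutes of repair, chilling before adding PI. Confirm similar wounding without calcium, and compare passages where young cells are just beginning to fail.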